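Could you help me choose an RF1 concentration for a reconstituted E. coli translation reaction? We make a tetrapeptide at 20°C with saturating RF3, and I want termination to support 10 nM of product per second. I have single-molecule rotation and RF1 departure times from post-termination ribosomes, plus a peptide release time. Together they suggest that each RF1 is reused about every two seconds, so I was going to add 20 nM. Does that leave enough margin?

You probably need over ten times that much. After real termination, the ribosome undergoes a slow activation before it rotates and lets RF1 go. Your post-termination ribosomes had already passed that step, and adding peptide release, about 0.5 s, does not restore it. More RF3 will not help.

Size the reaction with this relation:

Active RF1 needed = target release rate × cycle time.

A planning cycle of 24 to 30 s at 20°C gives 240 to 300 nM as a minimum. Your 20 nM would support less than 1 nM per second.

Then get your own cycle time, because these values rest on short peptides and one stop codon. Mix a known amount of active RF1 with excess peptidyl-tRNA termination complexes and saturating RF3. Divide that amount by the initial rate of multiple-turnover peptide release. The answer should roughly match the time from first RF1 binding to rotation in six-minute movies of fresh complexes.

If your reaction tolerates 30°C, consider warming it. Activation then takes under a second, and the RF1 requirement falls sharply.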